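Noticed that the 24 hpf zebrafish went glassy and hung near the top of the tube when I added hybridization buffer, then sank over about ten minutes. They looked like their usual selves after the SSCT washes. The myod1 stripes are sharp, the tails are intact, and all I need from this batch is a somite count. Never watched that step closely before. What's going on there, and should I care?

That's normal, and you can go ahead and count your somites. Hybridization buffer is rich in formamide, and often dextran sulfate too, so it is denser than the watery solution inside the embryos. They float at first, then sink as the buffer soaks in and the densities even out. Ten minutes is an ordinary time for that.

The glassy look is a mild clearing effect. The buffer has a refractive index closer to that of the tissue than water does, so the embryos scatter less light. Washing in SSCT reverses it, which is why they looked like themselves again. With sharp myod1 stripes and intact tails, there is nothing to fix or repeat.

The only practical risk at that step is losing embryos, since transparent, floating ones are easy to pipette away. Let them sink before changing the solution, hold the tube against a dark background with light from the side, and leave a little liquid behind. Sinking is also a handy sign that they have equilibrated.

For the count, lay them on their sides and work along one flank from front to back, using the point above the end of the yolk extension as a landmark to keep your place. Expect about 30 somites at 24 hpf at 28.5°C, give or take a few with clutch and temperature. The newest somites at the tail tip are the hardest to call from myod1 alone, so check those boundaries in brightfield or DIC and use the same rule for every embryo.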